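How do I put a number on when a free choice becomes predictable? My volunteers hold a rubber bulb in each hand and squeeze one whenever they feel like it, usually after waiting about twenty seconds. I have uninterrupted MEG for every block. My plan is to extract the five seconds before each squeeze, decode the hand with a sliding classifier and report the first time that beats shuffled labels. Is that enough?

No. Suppose activity drifts between left-favouring and right-favouring states, and an unrelated, rare trigger releases the squeeze. Looking backward, you would see accuracy rise over the drift's relaxation time, although the drift says almost nothing about the next choice. Those epochs really differ, so they beat shuffled labels.

Instead, take past-only windows on a regular clock through each wait. Label them by next hand, and by left, right or nothing within several horizons. Keep natural frequencies, and don't sort by time until the squeeze. Report horizons where MEG reduces log loss on held-out blocks against a model without MEG, separately for hand and timing.

Your aligned plot needs its own null. Cluster the activity, fit a transition matrix and simulate it, releasing squeezes from hand-associated states through an independent random gate at your observed rate. If decoding that gives the same rise, your onset doesn't date a decision.

Real prediction remains possible. This advice rests on simple models and needs lots of data, so rehearse it on simulations with known answers.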